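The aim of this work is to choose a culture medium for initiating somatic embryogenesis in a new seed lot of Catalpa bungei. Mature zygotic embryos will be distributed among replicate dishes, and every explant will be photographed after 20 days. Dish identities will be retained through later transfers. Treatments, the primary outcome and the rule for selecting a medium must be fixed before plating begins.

Use cytokinin-dominant media and make green callus frequency the primary outcome. The customary 2,4-D with little cytokinin is expected to give brown callus that does not survive subculture, and counting all callus together would conceal that loss.

Test benzyladenine (BA) at 1.0, 1.5 and 2.0 mg/L in MS with 0.2 mg/L naphthaleneacetic acid (NAA), using three replicates of about 27 explants in darkness at 25°C. For each replicate, divide the green, yellow and brown counts separately by explants plated. Select the highest green rate, preferring less browning where rates are close.

Assess embryogenic capacity only after two further stages, because it develops late. First, culture green, compact callus on DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA with 16 hours of daily light. Second, return yellow-green callus to MS salts, at 1.5 strength, with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Report the product of the three stage rates, anticipating a few percent.

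Because this approach has had little validation across seed sources, final acceptance requires observed embryos.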